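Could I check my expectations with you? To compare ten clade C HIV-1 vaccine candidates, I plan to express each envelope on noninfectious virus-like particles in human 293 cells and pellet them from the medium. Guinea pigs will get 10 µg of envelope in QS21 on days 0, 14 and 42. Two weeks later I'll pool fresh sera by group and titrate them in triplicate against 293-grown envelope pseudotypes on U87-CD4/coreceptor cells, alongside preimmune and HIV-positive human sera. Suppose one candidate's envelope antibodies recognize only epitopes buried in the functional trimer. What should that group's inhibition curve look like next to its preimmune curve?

Let's draw what we inject next to what we assay. Antibodies to buried epitopes can't engage functional spikes, so on envelope specificity alone we'd put the immune curve on top of the preimmune one. But our particles bud from 293 cells and carry human membrane proteins, and pelleting brings down cellular vesicles too. Our pseudotypes wear that same membrane.

Would the guinea pigs make enough anti-cell antibody to matter? Envelope is a minor part of such a pellet, so 10 µg probably comes with considerably more human protein. We give that foreign material three times in QS21, so we should expect a strong response. Those antibodies can coat or aggregate pseudotypes, and some may bind the human U87 targets. Preimmune serum lacks this induced response, and HIV-positive human serum only shows that the assay detects neutralization, so neither controls for it.

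Then we have the fresh serum. Unless we heat it, its complement is active, and human complement regulators on the virions may protect poorly against guinea pig complement. Antibody bound to host proteins, or even to nonfunctional envelope, could then inactivate particles. Heating removes that contribution but leaves the antibodies.

So we should expect this group's curve to sit well above its preimmune curve, with substantial inhibition in concentrated serum that fades on dilution. It could look just like neutralization, although we can't predict the titer. Before ranking candidates, let's heat the sera at 56 °C for 30 minutes, absorb them with untransfected 293 cells, and test a 293-grown pseudotype bearing an unrelated envelope, such as that of murine leukemia virus. We should also immunize a group with envelope-free particles. Once the control pseudotype is no longer inhibited, this candidate's curve should fall to about the preimmune level.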